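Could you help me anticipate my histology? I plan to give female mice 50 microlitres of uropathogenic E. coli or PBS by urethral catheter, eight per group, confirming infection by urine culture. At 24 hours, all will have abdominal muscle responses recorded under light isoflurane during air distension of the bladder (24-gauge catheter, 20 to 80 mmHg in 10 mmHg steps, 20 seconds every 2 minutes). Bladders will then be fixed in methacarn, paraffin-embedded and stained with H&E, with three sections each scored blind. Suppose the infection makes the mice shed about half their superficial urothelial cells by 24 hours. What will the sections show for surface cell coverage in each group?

My first question is whether the recording itself strips the lining, since 80 mmHg is well above normal voiding pressure. Umbrella cells accommodate stretch by unfolding and adding apical membrane, however, and 20-second inflations with rests allow little sustained ischaemia. To erase the contrast, distension would have to remove a large share of the healthy surface. I'd expect at most focal damage, particularly near the catheter tip, and the equally distended PBS mice would reveal it. Inflation might dislodge some already loosened infected cells, modestly increasing their apparent loss. A few undistended bladders would settle that if the exact fraction matters.

I also wonder whether H&E will show the shedding, because intermediate cells remain underneath. Umbrella cells are large and often binucleate, and methacarn preserves them well, so scoring them specifically should work.

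I expect PBS bladders to show a nearly continuous superficial layer, at roughly 90% coverage or more. Infected bladders should show about half that coverage, in patches, with smaller intermediate cells exposed and probably oedema and neutrophils. That difference can reasonably be attributed to infection.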